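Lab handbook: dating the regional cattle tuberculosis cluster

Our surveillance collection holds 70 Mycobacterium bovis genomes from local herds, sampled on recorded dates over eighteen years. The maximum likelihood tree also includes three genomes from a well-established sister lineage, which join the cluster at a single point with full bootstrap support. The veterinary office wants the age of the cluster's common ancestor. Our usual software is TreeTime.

Substitutions accumulate along branches in proportion to elapsed time, on average, so a wrong root forces durations that conflict with the counts. That risk arises when an unknown root is chosen by root-to-tip regression, which ignores shared ancestry. Such cases call for estimating root and dates together in BactDating, treedater or LSD. Here the sister lineage is a reliable outgroup and settles the root, so use TreeTime as usual.

1. Root on the sister lineage, then prune it while retaining the cluster's root. This limits the clock fit to the cluster.

2. Plot root-to-tip distance against sampling date to explore temporal signal. A high R² does not validate the clock.

3. Run TreeTime with `--keep-root`, so that regression does not replace the outgroup's placement. Given the correct root, it should fit about as well as the alternatives.

4. Run DiagnoDating's posterior predictive check to see whether the fit can reproduce the data. It compares simulated and observed branch lengths by mean, variance, maximum and the internal branches' share of total length. Apply false discovery rate correction, since there are four tests.

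5. Approximate a posterior sample, because a single best tree gives underdispersed residuals. Multiply the estimated durations by the rate and run BactDating briefly under a continuous strict clock, fixing the clock and coalescent rates.

6. Check that counts match durations. For each branch with l observed substitutions, draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. Test qnorm(u) against N(0,1) with the Anderson-Darling test, and record the median p-value across trees.

7. If either check gives p < 0.05, inspect extreme branches and consider rate variation, recombination, population structure or weak temporal signal. Otherwise, report the date with its uncertainty, remembering that passing does not prove it correct.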